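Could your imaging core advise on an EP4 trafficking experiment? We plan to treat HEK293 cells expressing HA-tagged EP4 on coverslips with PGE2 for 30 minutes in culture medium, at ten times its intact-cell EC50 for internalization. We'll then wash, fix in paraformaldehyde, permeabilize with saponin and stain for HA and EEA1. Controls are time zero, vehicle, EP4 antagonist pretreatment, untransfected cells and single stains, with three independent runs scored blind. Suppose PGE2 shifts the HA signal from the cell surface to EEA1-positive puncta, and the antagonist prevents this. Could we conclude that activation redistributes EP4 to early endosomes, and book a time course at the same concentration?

An EP4 molecule at the cell surface meets PGE2 in culture medium, where some ligand may bind serum proteins or degrade. That could matter for a dose taken from a membrane binding assay, but yours is ten times the EC50 for internalization in intact cells, and the exposure is only thirty minutes. The shift you describe would itself show that enough ligand arrived. Any internalization caused by handling, overexpression or prostaglandins already in the medium would also appear in the vehicle wells.

Once activated, the receptor enters a vesicle and reaches an early endosome. During the wash, free ligand disappears and some receptor could begin returning to the surface, but an ordinary wash is short, and recycling would weaken the effect rather than create it. Paraformaldehyde then stops the traffic. Because the antibodies arrive only after fixation, they cannot drive receptor uptake. Saponin permeabilization is reversible, but visible EEA1 and internal HA staining would show that the antibodies got inside.

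At the microscope, a punctum could reflect nonspecific HA staining or bleed-through, which the untransfected cells and single stains cover. Newly made receptor in the secretory pathway will also carry HA, but that pool is present at time zero and with vehicle, and would not explain surface loss together with a gain in EEA1-positive structures. PGE2 can activate other prostanoid receptors, yet prevention by the EP4 antagonist ties the movement to EP4 activation. Three independent runs scored blind guard against an unusual transfection or a favorable choice of fields.

A single time point cannot say how quickly the receptor arrives or whether it later recycles or is degraded, but your conclusion claims none of that, and timing is what the next experiment addresses. With the result you describe, you can conclude that activation redistributes HA-tagged EP4 to early endosomes in these cells. Go ahead and book the time course at the same concentration.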